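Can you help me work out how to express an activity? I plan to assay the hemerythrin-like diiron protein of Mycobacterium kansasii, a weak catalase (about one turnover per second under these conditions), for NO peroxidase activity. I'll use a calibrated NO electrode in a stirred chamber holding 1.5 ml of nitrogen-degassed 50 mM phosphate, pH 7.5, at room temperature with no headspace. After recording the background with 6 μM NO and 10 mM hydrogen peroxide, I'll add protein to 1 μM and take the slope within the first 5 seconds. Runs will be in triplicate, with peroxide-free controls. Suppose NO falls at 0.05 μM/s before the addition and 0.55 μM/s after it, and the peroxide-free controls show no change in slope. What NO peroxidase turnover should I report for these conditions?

Subtracting the background gives me 0.50 μM/s, but that assumes the background is unchanged by adding protein, so I want to check what else changes.

The clearest difference is oxygen. The protein is a catalase, so it makes oxygen in a sealed chamber, and oxygen consumes NO. Neither the earlier trace nor the peroxide-free control captures this. At one turnover per second, 1 μM protein makes at most about 5 μM oxygen in 5 seconds. Aqueous autoxidation removes NO at roughly 8 × 10⁶ M⁻² s⁻¹ times [NO]²[O₂], which at 6 μM NO and 5 μM oxygen is about 0.0014 μM/s. That is around 0.3% of my signal. I would need well over 100 μM oxygen to explain even a tenth of it, so I can dismiss this. The same calculation disposes of oxygen carried in with a small volume of protein stock.

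Could I be seeing NO binding to the diiron site? The unchanged slope without peroxide argues against it, and about 2.5 μM of extra NO disappears over 5 seconds, more than one or even two per protein. Peroxide itself is barely depleted, so its direct reaction with NO and any effect on the electrode should be the same on both sides of the addition.

NO does fall by almost half over the full window, so the background may shrink and the trace may curve. Even if the background halved, my answer would move by only 5%, and using the earliest linear portion after mixing limits the curvature.

I would report (0.55 − 0.05) μM/s divided by 1 μM, or about 0.5 NO consumed per protein per second (30 min⁻¹). I would label it an apparent turnover at about 6 μM NO and 10 mM hydrogen peroxide, pH 7.5 and room temperature, since saturation has not been established.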